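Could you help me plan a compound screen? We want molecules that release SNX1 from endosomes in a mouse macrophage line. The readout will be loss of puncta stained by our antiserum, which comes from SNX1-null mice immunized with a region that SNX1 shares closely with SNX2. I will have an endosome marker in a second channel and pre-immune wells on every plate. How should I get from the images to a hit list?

First establish whose puncta you would be scoring. Knockout hosts don't guarantee specificity: serum from GGA3-null mice binds their own GGA1 on denaturing blots. Sorting nexins and fixed cells need their own test.

Blot your macrophages beside SNX1-rich tissue, probing every family member alongside purified standards. If SNX1 is scarce, you could be screening mostly SNX2. Then stain wild-type and SNX1-null macrophages identically, confirming by blot that paralog levels are unchanged. Rank compounds as SNX1 hits only if the puncta vanish in the null cells. Otherwise, hold the screen.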